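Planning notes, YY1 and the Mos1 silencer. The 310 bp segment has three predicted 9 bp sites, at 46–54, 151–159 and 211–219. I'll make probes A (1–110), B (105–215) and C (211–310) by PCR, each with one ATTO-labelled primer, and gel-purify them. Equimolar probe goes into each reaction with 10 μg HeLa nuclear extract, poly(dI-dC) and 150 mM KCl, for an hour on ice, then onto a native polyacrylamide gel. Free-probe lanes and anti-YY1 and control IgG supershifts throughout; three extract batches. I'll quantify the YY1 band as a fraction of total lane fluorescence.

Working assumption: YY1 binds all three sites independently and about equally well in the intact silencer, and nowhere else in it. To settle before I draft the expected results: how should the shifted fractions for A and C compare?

If I follow a YY1 molecule onto probe A, I find the site at 46–54 with 45 bp on one side and 56 bp on the other. Its four zinc fingers can wrap along the major groove and grip the backbone on either side, much as they would in the intact silencer.

On probe C, I meet something different. The probe starts at 211, and so does the site. All nine predicted bases are present, but there is no DNA at all on one side. YY1 contacts roughly a dozen base pairs, so it is likely to lose flanking contacts, and the first bases of its motif now sit at a fraying end. If the forward primer carries the ATTO dye, that sits right at the binding site too. Losing only 1 to 1.5 kcal/mol would weaken binding roughly five- to tenfold, which is plausible here, although the actual cost depends on motif orientation and sequence.

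During the hour on ice, YY1 can redistribute between probe and a large excess of poly(dI-dC), so the weakened site loses occupancy. It is also more likely to let go during loading and electrophoresis. Saturating YY1 could hide the difference, but I would not expect that from crude extract with competitor. Probe B does not rescue this site, because it ends at 215 and carries only five of its bases.

I therefore expect C to give a clearly smaller YY1-shifted fraction than A, possibly barely detectable, even if the sites are equivalent in the intact silencer. The supershift would confirm the protein's identity without exposing this artefact. Before drafting the results, I would remake C as about 191–310, giving the site 20 bp of upstream flank while still excluding 151–159. With that probe, my working assumption does predict similar shifted fractions for A and C.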